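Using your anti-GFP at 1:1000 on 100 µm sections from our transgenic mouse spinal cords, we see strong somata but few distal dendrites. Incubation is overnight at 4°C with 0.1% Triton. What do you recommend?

Most likely the antibody isn't penetrating, since overnight in 0.1% Triton is light for 100 µm spinal cord. Block for two hours in 5% normal serum with 0.5% Triton, then incubate free-floating in that buffer with primary at 1:1000 for three days at 4°C, rocking. Give the secondary overnight at 1:500, with four 30 minute washes after each antibody. A far-red secondary separates staining from native GFP and reduces autofluorescence.

A confocal stack through an existing section should help distinguish the causes:

- If dendrites appear near both surfaces but not in the middle, it's penetration, and the changes above should fix it. Fading only with depth suggests scattering, so try clearing or an index-matched mountant.
- If they're faint even at the surface, thin branches probably contain little GFP. Let the somata saturate, try 1:500, and limit postfixation in 4% paraformaldehyde to two to four hours.
- If they're bright but end abruptly at the cut faces, they're leaving the section. Many spinal dendrites run rostrocaudally, so cut horizontally or parasagittally.

Run a few 40 µm sections alongside, plus a GFP-negative control. If thin sections also lack distal dendrites, try tyramide amplification, then a membrane-targeted reporter. Do check which GFP your line carries, because a nuclear-localized version won't fill dendrites under any protocol.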